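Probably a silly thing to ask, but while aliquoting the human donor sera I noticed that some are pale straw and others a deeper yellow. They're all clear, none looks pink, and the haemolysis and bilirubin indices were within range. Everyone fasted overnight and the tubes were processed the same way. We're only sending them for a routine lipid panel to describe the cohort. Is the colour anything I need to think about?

No, the colour is nothing to worry about. Normal serum ranges from pale straw to deep yellow, mostly because people differ in their bilirubin levels, even within the normal range, and in the carotenoids they get from their diet. Your samples are clear and the indices are in range, so there is no reason to expect interference with a lipid panel. Finish aliquoting and send them as planned.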